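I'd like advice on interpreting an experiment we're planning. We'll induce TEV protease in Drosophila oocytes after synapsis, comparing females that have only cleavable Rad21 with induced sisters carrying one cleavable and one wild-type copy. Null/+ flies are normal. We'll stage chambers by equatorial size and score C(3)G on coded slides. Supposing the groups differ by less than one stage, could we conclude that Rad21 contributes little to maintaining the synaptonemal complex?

A reviewer's first thought would be that expectations can sway such fine scoring, but your coded slides answer that.

My concern is that nobody in the comparison is left untreated. Two groups can resemble each other because neither responded or because both did, and their difference won't tell you which. Splicing assays run into this when the reference insert happens to contain a suppressing motif: a sequence that really suppresses splicing matches it and gets called inert.

Your sisters may be just such an active reference. They build the complex with a mixture of Rad21, some of which is then cut, something a null heterozygote never experiences. If both groups disassemble early, you would be writing off a protein that matters.

So no, that conclusion wouldn't follow. Destroying one allele's product can destabilise the complex even though one allele is enough to build it, hiding something like half the effect. Each attachment may need several intact cohesins, but that is conjecture, and experience in other labs is mixed. Find out what your stocks do by collecting siblings of both Rad21 genotypes that lack the protease. Score about 30 ovarioles each, treat the induced heterozygotes as a partial-loss group, and judge Rad21's contribution by comparing the fully cleavable females with their own protease-free siblings.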